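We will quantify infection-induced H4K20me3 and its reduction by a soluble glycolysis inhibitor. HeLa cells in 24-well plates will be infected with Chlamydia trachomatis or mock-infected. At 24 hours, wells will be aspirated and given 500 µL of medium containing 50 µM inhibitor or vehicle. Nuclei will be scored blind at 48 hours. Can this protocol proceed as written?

Your only infected baseline undergoes a sizeable manipulation halfway through. Controls are easily assumed to do nothing, but one that mimics the treatment absorbs some of the difference you hope to see. Dextran, used as a passive reference in worm embryos, is an example. It collects at the division spindle, nobody knows why, and proteins measured against it seem less concentrated there than they are.

Your active reference is the refed vehicle well. In this system, replacing medium at 24 hours is enough to partly suppress hypermethylation a day later, though the mechanism is unproven. Inhibitor against vehicle remains legitimate, but you would report too small an infection effect and might miss a modest inhibition.

Please make two changes first. Dose into the existing medium by removing about 100 µL, adding 2.5 µL of 10 mM stock or solvent, and returning it. Then add untouched and fresh-medium-only conditions to both the infected and mock sets, which fills one plate in triplicate. Report the infection's effect from the untouched wells, and show how much of it the vehicle wells retain.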